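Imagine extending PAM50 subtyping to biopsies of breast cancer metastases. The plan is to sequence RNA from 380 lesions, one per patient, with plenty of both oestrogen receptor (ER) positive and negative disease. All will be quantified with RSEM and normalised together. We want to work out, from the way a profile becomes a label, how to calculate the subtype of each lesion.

Write a lesion's log2 profile as x. It combines gene-specific baselines with subtype-related departures, so we subtract a reference r and choose the centroid c that maximises Spearman(x − r, c).

Conventionally, r holds gene medians from a random subset, say 60 ER-positive and 40 ER-negative samples. Another draw gives r + d. Because d varies by gene, ranks change, and nearly tied centroids swap places. In breast tumour RNA-seq this alters about 5% of calls, even with much larger subsets.

Now use those initial labels to rebuild r. Let m(k) be the mean uncentred profile of all lesions labelled k. For K subtypes, omitting Normal-like if scarce, set

r* = [m(1) + … + m(K)] / K.

Reclassify using x − r*. This removes most between-run disagreement in general breast tumour cohorts, perhaps through equal weighting, perhaps just by averaging everyone. For metastases, assume that the draw matters too, without counting on an identical gain. Report the labels from x − r*, flag near-ties, and retain r* for identically processed biopsies.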